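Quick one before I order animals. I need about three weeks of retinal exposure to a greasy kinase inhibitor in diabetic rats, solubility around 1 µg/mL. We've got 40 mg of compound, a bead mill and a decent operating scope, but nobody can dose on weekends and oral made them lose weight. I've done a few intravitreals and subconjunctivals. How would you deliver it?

I'd give a single intravitreal injection of a milled crystal suspension. At 1 µg/mL, the solid should act as its own depot, with no weekend dosing and little systemic exposure.

Mill 10 to 15 mg in your smallest chamber, or a 2 mL tube with zirconia beads, aiming for roughly 2 to 5 µm, since nanocrystals may dissolve too soon. Prepare it aseptically at 10 mg/mL in saline with 0.5% carboxymethylcellulose and about 0.02% polysorbate 80. Inject 2 to 3 µL, giving 20 to 30 µg, through a 33G needle just behind the limbus, angled away from the large lens. Wait 30 seconds before withdrawing. Resuspend before each eye and assay a mock dose, because crystals settle in the syringe.

Before ordering the full cohort, pilot nine rats, with retinal levels at days 3, 10 and 21, plus histology and vehicle fellow eyes. Remove the vitreous and rinse the retina, as adherent crystals inflate the result. Diabetic cataracts can obscure your view, so inject early if the design allows.

If levels fade, use coarser crystals or redose around day 10. If you see retinal toxicity, try about 5 µL at 40 to 60 mg/mL subconjunctivally, though that takes ten times the compound and gives less certain retinal exposure, so recheck levels. Keep that depot small and posterior, since a large, dilute bleb may lose more drug to conjunctival vessels and lymphatics.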